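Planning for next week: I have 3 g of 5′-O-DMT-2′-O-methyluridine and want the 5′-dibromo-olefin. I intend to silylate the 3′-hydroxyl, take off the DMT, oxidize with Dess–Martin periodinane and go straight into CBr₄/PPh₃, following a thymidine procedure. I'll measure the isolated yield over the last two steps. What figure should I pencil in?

As written, next to nothing. Thymidine tolerates this chemistry with a bare base, but this uridine gives an extremely low yield and a highly polar compound. Warming the flask or leaving it overnight won't convert that material. The uracil probably gets involved in a side reaction.

The silylation can stay, and I'll use TBDPS. Then, with the DMT still on, I need to benzoylate N3, using benzoyl chloride (1.5 equivalents) and diisopropylethylamine (1.8) in pyridine for 3–4 hours at room temperature. Detritylation takes an hour in 3% trichloroacetic acid in dichloromethane with triethylsilane (3.1).

The benzoyl is only the likely reason this route succeeds, so I'll copy its oxidation too: IBX (2.5–2.6) in acetonitrile, two hours at 85 °C behind a shield. I'll cool, filter and co-evaporate with anhydrous acetonitrile. After premixing CBr₄ (2) and PPh₃ (4) in dry dichloromethane for 30 minutes at 0 °C, I'll drip in the aldehyde cold and stir for two hours at room temperature.

I'm switching routes and pencilling in 50–55% for oxidation plus olefination, or about 35% from the benzoylation onward.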